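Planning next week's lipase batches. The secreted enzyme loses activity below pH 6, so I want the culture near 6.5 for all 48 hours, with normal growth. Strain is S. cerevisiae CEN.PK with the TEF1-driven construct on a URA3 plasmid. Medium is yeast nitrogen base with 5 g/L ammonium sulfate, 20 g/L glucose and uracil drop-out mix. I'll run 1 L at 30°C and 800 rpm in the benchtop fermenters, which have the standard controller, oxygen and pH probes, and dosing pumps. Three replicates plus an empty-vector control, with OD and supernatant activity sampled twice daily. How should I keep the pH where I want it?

Left alone, this medium won't stay anywhere near 6.5. Yeast export roughly one proton for each ammonium they assimilate, and the 7 mM or so of phosphate in yeast nitrogen base can't absorb the tens of millimoles I expect per liter. I could add MES, but these vessels already have probes and pumps, so a concentrated buffer would add cost and osmotic load for a job the controller can do. With 2 M base, I should need only a few tens of milliliters, which barely dilutes the enzyme.

Does the choice of base matter? CEN.PK is unusually sensitive to sodium because of its limited ENA pump capacity, and sodium export depends more on that pump as the outside pH rises. The amount from NaOH might be tolerated, but KOH avoids the question at no cost. Ammonia would also work, though it would change my nitrogen supply for no benefit. Local alkaline spots shouldn't hurt the lipase, since small additions disperse within seconds in a liter at 800 rpm.

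Next I wonder whether the drift always runs downward. On 20 g/L glucose the cells will ferment first, then consume the ethanol and acetate they made. Taking up that acid can push the pH upward during the second day. That wouldn't threaten my lower limit, but I want to stay near 6.5, and the second pump can handle it.

That leaves growth at the setpoint itself. It is above the usual pH 5, but short of the range where alkaline stress becomes serious, so I expect at most modest slowing, shared by the empty-vector control. Nothing there justifies a pilot run.

I'm confident ordinary feedback control will do. I'll bring the medium to 6.5 in the vessel before inoculating, then let the controller hold it for all 48 hours with 2 M KOH and 1 M sulfuric acid, using a deadband of about 0.1. The four batches go ahead next week without added buffer.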